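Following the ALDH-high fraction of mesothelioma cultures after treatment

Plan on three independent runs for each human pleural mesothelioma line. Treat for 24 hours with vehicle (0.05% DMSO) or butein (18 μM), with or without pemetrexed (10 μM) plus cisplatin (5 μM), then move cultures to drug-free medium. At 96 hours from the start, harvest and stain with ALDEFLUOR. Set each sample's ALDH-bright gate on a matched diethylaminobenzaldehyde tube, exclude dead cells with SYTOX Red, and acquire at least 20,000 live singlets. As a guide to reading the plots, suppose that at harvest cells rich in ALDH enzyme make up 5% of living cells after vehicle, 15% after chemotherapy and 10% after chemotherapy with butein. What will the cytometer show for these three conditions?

ALDEFLUOR supplies an uncharged fluorescent aldehyde that diffuses into cells. ALDH oxidises it to a charged carboxylate, which is trapped inside, while inhibitors in the assay buffer limit its export. Cells with abundant active enzyme therefore become bright green. Diethylaminobenzaldehyde blocks the reaction, so the matched tube shows how bright that same sample would be without the activity.

Because the assay reads activity, it could undercount enzyme-rich cells if butein were still inhibiting ALDH during staining. However, butein is removed at 24 hours, and the cells then spend 72 hours in drug-free medium before being harvested and resuspended in assay buffer. That leaves ample time for a small molecule to diffuse out or be metabolised, and for cells to make fresh enzyme. Enough lingering inhibition to move bright cells out of the gate is unlikely.

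The gating handles the other effects of treatment. Cells surviving chemotherapy may be larger and more autofluorescent, but their own inhibitor tube shares that background. Dead cells, which cannot retain the product, are removed with SYTOX Red, whose far-red signal is well separated from the green one.

The cytometer should therefore show about 5% ALDH-bright cells after vehicle, 15% after chemotherapy and 10% after chemotherapy with butein. Each population will appear as a bright tail or shoulder that largely disappears in the inhibitor tube. Among 20,000 live singlets, these fractions correspond to roughly 1,000, 3,000 and 2,000 events. Counting error is only about 0.2–0.3 percentage points, so variation between runs will set the practical precision. Read the plots as a threefold enrichment of ALDH-bright cells among the survivors of chemotherapy, reduced to twofold when butein is included.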